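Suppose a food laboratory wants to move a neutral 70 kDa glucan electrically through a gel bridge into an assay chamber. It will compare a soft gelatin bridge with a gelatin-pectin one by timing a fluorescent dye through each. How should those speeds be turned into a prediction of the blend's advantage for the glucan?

Assuming that drift and diffusion add, a tracer's mobility in field E is μ = (v_on − v_off)/E. Define Q = μ_blend/μ_gelatin and, within each gel, s = μ_large/μ_small. Then

Q_large = Q_small × s_blend/s_gelatin.

Using a small dye assumes that the last factor equals one. For dextrans in dilute crosslinked gelatin-polyacrylate versus gelatin, it is roughly 1.5/0.5, or three, although labs' results differ. Pectin therefore needs its own check. Measure neutral 3 and 70 kDa dextrans side by side in both bridges, and use the 70 kDa Q as your best estimate for the glucan.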